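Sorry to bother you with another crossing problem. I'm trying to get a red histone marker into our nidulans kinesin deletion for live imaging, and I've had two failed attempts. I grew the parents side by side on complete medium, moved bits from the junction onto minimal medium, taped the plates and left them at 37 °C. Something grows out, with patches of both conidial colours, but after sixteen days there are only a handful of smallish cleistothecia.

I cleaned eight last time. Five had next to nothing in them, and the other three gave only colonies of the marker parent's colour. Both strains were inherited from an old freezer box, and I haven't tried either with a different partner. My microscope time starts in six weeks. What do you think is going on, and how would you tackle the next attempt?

My best bet is that you aren't getting a well-forced, balanced heterokaryon. Both colours can appear when parents merely cross-feed, or when one grows unaided and carries the other. Your three fertile cleistothecia were probably selfed marker parent. The next possibility is that the deletion impairs nuclear distribution or sexual development, which would fit the empty ones. Third, an old stock may be mislabelled or poorly fertile.

This week, streak both to single colonies, confirm the deletion by PCR and the marker by fluorescence, and test each alone on your crossing medium. Neither should grow. If one does, omit the supplement it needs or choose strains with complementary requirements. Supply anything both need. Also cross each to a known fertile tester, since failure with just one parent identifies the culprit.

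Start the repeat at the same time. Mix fresh conidia on complete medium at 1:1 and about 5:1 in favour of the deletion, then after a day move small pieces to several thick minimal plates. Subculture vigorous edges with finely intermingled colours, let them establish for two days, then tape and keep them dark for two to three weeks. Try both 30 and 37 °C, because some kinesin mutants are temperature sensitive.

Clean twenty or thirty of the largest cleistothecia if you can, and streak a little from each, refrigerating the remainder. Plate out those showing both colours, then screen for red nuclei and the deletion. If hybrids give each separately but never together, suspect linkage or a synthetic interaction, and check the tiniest colonies.

Six weeks allows only one comfortable round, so I'd also start transforming the histone construct into the deletion now, provided you have a usable selection marker. That takes two to three weeks with DNA in hand and bypasses fertility altogether. As a last resort, Hoechst staining can give you nuclear positions in short imaging sessions.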